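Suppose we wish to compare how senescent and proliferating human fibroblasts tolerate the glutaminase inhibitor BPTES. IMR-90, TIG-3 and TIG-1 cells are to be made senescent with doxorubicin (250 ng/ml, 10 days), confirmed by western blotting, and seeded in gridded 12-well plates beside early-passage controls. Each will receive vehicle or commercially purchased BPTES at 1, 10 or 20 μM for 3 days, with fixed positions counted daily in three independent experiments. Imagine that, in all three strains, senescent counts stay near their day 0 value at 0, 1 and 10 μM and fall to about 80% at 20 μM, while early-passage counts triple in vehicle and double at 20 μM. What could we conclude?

The first consideration is whether the cells actually encounter the intended dose. BPTES is poorly soluble in water, and serum binding or adsorption to plastic can lower its free concentration. Its solvent, normally DMSO, is controlled by matched vehicle. Slower growth of early-passage cells indicates that active compound is reaching cells at 20 μM, so wholesale loss is unlikely, although this does not prove that the effect is through glutaminase.

Doxorubicin exposure, trypsinization and reseeding could leave senescent cells fragile or select the hardier ones, and medium changes could dislodge them. However, stable counts in vehicle and at both lower doses show that handling causes little loss during the assay. Concealing strong senolysis would require most dead cells to remain attached and be counted as living for days, which is unlikely with inspection of fixed fields.

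The remaining issue is that counts combine division and death. Senescent cells lose about 20%, whereas early-passage cells finish about 33% below vehicle, having made one doubling instead of roughly 1.6. That shortfall could reflect slower division alone or conceal as much death as occurs among the senescent cells. These percentages therefore cannot rank susceptibility to killing.

The supported conclusion is that BPTES shows no substantial senolytic activity in these three doxorubicin-treated strains over three days. Senescent cells tolerate up to 10 μM and decline modestly at 20 μM, a dose that also impairs the expansion of proliferating cells. No useful selective window is demonstrated, and claiming selective killing at 20 μM would require a direct death assay in both populations.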